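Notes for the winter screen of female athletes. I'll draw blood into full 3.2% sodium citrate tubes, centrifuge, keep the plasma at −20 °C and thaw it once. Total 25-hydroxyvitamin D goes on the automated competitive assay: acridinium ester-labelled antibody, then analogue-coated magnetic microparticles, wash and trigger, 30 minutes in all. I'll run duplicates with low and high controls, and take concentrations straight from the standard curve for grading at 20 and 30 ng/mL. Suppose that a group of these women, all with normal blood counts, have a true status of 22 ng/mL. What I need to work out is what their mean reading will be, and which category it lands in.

The light in your assay comes from labelled antibody captured on the analogue-coated particles. The sample's 25-hydroxyvitamin D occupies that antibody and keeps it off the particles, so more analyte means less light, and a sample with none would give the maximum signal. Anything that alters binding or lowers the concentration in the tube will therefore look like a change in vitamin D status.

One possibility is that plasma components disturb binding. There is no heparin in these tubes, though, and fibrinogen is unlikely to matter much in a washed assay on well-spun, clot-free plasma. You would need a downward bias of about 9% to take 22 below 20, and there is little reason to expect that from clotting proteins.

The citrate solution itself matters more. A full tube holds one part liquid anticoagulant to nine parts blood, and that liquid stays essentially in the plasma. At a normal haematocrit of about 0.40, nine parts of blood supply 5.4 parts of plasma, which become 6.4. The concentration falls to about 84% of its true value, a drop comfortably larger than 9%. Your calibrators and controls never pass through the collection tube, so they will look fine, and your duplicates will agree on the diluted value. The result will be indistinguishable from real deficiency.

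Expect a mean of roughly 18.6 ng/mL, which lands in the deficient category below 20, although the group truly belongs in the 20 to 30 insufficient band. I would collect serum, or use a dry anticoagulant validated for your assay. If you must use citrate, multiply each result by 1 + 1/[9 × (1 − haematocrit)], about 1.19 here, and check that correction against some paired serum samples before grading anyone.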